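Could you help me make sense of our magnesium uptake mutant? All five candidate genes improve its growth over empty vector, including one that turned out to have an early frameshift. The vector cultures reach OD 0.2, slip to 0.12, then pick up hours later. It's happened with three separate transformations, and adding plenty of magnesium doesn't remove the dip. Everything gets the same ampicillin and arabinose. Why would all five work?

Most likely your empty vector is harming the cells, and any insert relieves that. The dip suggests lysis followed by escape, and its persistence with magnesium argues against starvation. Induced empty vectors can make a toxic peptide or, in Gateway vectors, retain ccdB. An intact cloning site can also promote lysis by an unnoticed prophage, though this depends on the host and vector.

1. Grow vector, frameshift and plasmid-free cells (without ampicillin) in high magnesium, with and without arabinose, reading every six minutes. A vector-only, arabinose-dependent dip indicates induced toxicity.
2. Spot tenfold dilutions of filtered supernatants, collected around the dip, on a phage-sensitive E. coli lawn. Far more plaques from vector cultures implicate a prophage. If so, excising any FRT-flanked host resistance cassettes may reduce lysis.
3. Sequence the whole control plasmid, since all three transformations may share one wrong or altered stock.

Then retest in low magnesium against the frameshift clone and an unrelated insert, checking that both grow like plasmid-free cells. Only candidates that beat both, specifically in low magnesium, count as rescuing.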